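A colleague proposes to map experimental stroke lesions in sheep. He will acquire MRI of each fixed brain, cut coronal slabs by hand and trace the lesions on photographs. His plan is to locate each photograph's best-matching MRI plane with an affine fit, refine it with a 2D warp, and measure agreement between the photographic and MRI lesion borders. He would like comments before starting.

The plan needs one further stage. In fixed human brain, hand-cut coronal faces generally match curved surfaces in the earlier scan. A 2D warp cannot fetch anatomy from another depth, so registration error could be mistaken for disagreement about lesion borders. Whether sheep slabs behave alike is something he should check on his own images.

He should retain his existing stages as initialization, then optimize in-plane and through-plane displacements together at about 32 evenly distributed control points. Bounds need room: human fits sometimes move 6.5 mm in depth, although that is neither a maximum nor an estimate for sheep.

To assess the addition, he should overlay the photographed gray-white boundary on the resampled MRI before and after it, covering both hemispheres and the midline. He should also inspect the Jacobian for unrealistic stretching.

If local errors remain, separate hemisphere fits, smoothly merged and reinspected, are worth trying, though their support is limited to a little visual evidence. I recommend adding the joint 3D stage and keeping the bilateral result wherever it passes these checks.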